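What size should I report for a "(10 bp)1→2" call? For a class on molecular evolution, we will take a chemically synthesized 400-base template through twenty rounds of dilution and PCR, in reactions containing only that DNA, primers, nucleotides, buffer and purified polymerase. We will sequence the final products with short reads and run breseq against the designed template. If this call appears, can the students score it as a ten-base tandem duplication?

Taking such a call literally can miss a kilobase or more in Halobacterium, where an insertion sequence duplicates its target and breseq can display only the repeat. That requires a mobile element to have inserted. Your synthetic template is copied entirely in a defined reaction, with no element and no transposase, so there is nothing of that kind for the notation to leave out. The ordinary reading is right, and polymerase slippage is a familiar source of such changes. Have the students score one tandem duplication, giving a 410-base product.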